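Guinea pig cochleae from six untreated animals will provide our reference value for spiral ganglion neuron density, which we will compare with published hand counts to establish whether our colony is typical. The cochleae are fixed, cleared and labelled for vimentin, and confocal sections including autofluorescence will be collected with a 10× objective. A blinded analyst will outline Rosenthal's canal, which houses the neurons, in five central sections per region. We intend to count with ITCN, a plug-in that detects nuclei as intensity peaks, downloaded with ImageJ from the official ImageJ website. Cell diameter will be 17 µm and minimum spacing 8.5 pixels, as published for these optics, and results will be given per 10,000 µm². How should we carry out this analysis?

The comparison only works if one detected peak corresponds to one neuron that a person would have counted. ITCN looks for roundish spots of a given size and cannot recognise cell types. So what will form the spots here? Vimentin mainly marks satellite cells, Schwann cells and connective tissue, which surround the neurons. Peaks in that channel could therefore be glia or fragments of rings. The neuronal bodies are visible by autofluorescence, making that the appropriate channel.

Are the settings sensible? A diameter of 17 µm suits a guinea pig spiral ganglion cell body. ITCN takes its width in pixels, and 8.5 is half of 17, the usual spacing at about one micrometre per pixel. With the published imaging scale, those numbers are consistent.

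Does that guarantee the same counts as a person? No, because detection also depends on threshold, contrast and the plug-in's implementation, and an official download does not calibrate any of them. An autofluorescent cell body is less uniform than a stained nucleus. Two bright patches half a cell apart could count twice, while a dim neuron could be missed. Between groups analysed identically, much of that bias would cancel. Against outside hand counts it remains in full, so a 20 percent overcount would make an ordinary colony look 20 percent denser. Neither blinding nor six animals would reveal it.

Could section thickness matter too? A 10× objective gives an optical section several micrometres thick or more, and thicker sections contain more profiles per area. This limits how finely I can interpret a difference from published values.

My plan would be to run ITCN on autofluorescence, but first check it against blinded hand counts in one section per region from every animal, using the published counting criteria and correcting the full set manually if they disagree. Then compare densities only with values from similar section thicknesses. I cannot predict the direction of the counting error, but I am fairly sure unchecked output risks mislabelling a typical colony.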